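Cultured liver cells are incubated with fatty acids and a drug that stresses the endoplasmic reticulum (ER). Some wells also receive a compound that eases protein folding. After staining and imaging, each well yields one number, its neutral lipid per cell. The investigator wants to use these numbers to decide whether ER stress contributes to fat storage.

Begin with what builds the signal. Fatty acids alone produce a level F. The stressor raises it to S, and the chaperone brings it back to R. If the chaperone removes a fraction p of the stressor's addition, then R = S − p(S − F). Rearranging gives p = (S − R)/(S − F).

The usual treated-versus-untreated comparison instead reports (S − R)/S, which equals p × (S − F)/S. It therefore shrinks with the stressor's share of the signal. When fat alone supplies three fifths, perfect rescue lowers the total by just two fifths.

Heavy palmitate can also drive p itself to about zero. This arithmetic does not explain that loss, and the idea that the chaperone is overwhelmed remains untested. Subtracting F at one high load is thus insufficient, and the load must be varied.

Hold oleate at 25 µM and test 0, 50, 100 and 200 µM palmitate, each with and without stressor and chaperone. Because p becomes unstable as S approaches F, choose the lowest load with a clear gap, then confirm rescue there independently.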